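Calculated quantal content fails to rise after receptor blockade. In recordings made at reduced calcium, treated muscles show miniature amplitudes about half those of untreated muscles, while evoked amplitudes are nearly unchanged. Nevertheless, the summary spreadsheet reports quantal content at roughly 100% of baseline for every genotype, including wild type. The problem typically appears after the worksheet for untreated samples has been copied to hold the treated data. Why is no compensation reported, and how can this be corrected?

Most likely, the quantal content formula in the copied worksheet still points to the untreated miniature amplitudes. Quantal content is the mean evoked amplitude divided by the mean miniature amplitude, so an unchanged evoked response with half-sized miniatures should give about 200% of baseline. The recordings therefore show compensation. Dividing treated evoked amplitudes by untreated miniatures hides it and returns roughly 100%.

To confirm this, calculate one treated wild-type cell by hand. For example, a 30 mV evoked response with 0.5 mV miniatures gives a quantal content of 60, compared with 30 for an untreated cell with 1 mV miniatures. If the sheet disagrees with the hand calculation, inspect the formula for a reference to the untreated worksheet or a fixed cell holding the untreated mean. Check also that the miniature column was actually replaced. Make each row divide that muscle's evoked amplitude by its own miniature amplitude, then fill down.

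If the cell contains a number instead of a formula, the untreated results were carried over as values and need recalculating. If the individual quantal contents are right, the fault is in the summary, which is either still reading the untreated sheet or normalizing the treated group to its own mean. These errors typically give exactly 100%, whereas the wrong miniature reference gives values scattered around it. Each treated value should be divided by the untreated mean for the same genotype.

Once wild type reads near 200%, recalculate every genotype and check any other workbooks made from that template. If a correction for nonlinear summation is used, apply it to both groups, although its omission cannot explain this result. To prevent a recurrence, keep all recordings in one table, with one row per muscle and columns for genotype and treatment.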